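Exchanging chloride for hydroxide in Co2Cl2(bbta)

Exchanging the bridging chloride in Co2Cl2(bbta) with aqueous KOH can leave significant Co(OH)2 alongside the desired Co2(OH)2(bbta), a finding that rests on limited powder diffraction evidence. Chloride loss and surviving framework reflections are unsafe evidence of purity, because the framework still forms when the impurity is present. Results differ between labs, so check your own material.

Use a large excess of aqueous ammonia instead. Soak 100 mg of desolvated Co2Cl2(bbta) in 100 mL of 1 M aqueous ammonia at room temperature for 24 hours. Filter, and repeat the soak twice with fresh solution. Filter again and soak in room-temperature water for three days, replacing it every 24 hours until the supernatant is no longer basic by pH paper. Filter, rinse with methanol, and heat the yellow-orange powder at 160 °C under vacuum for 12 hours. Store it under nitrogen.

This procedure takes about a week, removes essentially all the chloride, and largely avoids Co(OH)2. Expect a crystalline product with less than 0.01% chlorine and a BET area of roughly 1500 m²/g.

A 1 M ammonia solution contains only about 4 mM hydroxide. One possible explanation for its advantage is that concentrated hydroxide strips cobalt from the linker, while this low concentration spares the framework. Another is that KOH precipitates leftover or defect-derived cobalt, which ammonia carries away as soluble ammine complexes. Ammonia works under either explanation, but under the second, another weak base might fail and a cleaner precursor might make KOH adequate.

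To see how the routes behave in your lab, split a small, well-washed precursor batch between KOH and ammonia and work up both identically. Compare their powder patterns for Co(OH)2 reflections, using a setup that suppresses cobalt fluorescence.

This advice covers Co2Cl2(bbta) at about 100 mg scale, with phase purity judged by synchrotron diffraction, so a laboratory diffractometer may miss small amounts of the impurity. Do not assume that every KOH-made sample is contaminated. Milder KOH treatments, fewer or smaller soaks, and other metals or linkers are untested, so treat them as open questions.

By default, make Co2(OH)2(bbta) with three soaks in 1 M aqueous ammonia, and check the product for Co(OH)2 by powder diffraction and for complete exchange by chlorine analysis.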